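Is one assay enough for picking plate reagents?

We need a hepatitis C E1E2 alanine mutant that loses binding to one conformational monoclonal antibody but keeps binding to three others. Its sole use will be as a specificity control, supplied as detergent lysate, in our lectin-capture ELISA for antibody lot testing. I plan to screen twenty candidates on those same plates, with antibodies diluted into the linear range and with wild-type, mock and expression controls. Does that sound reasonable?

Screening by lectin-capture ELISA alone is the usual approach, and its weakness is that retained binding doesn't prove an intact fold. E1E2 mutants, notably in the E2 back layer of strain H77, can pass on the plate while appearing globally misfolded by flow cytometry of fixed, permeabilized cells. Which format better reflects folding is unsettled, so anyone claiming that a region tolerates substitution needs a cross-check.

Your mutant, though, will only ever serve as captured lysate in the very assay you are screening with. You need to know how solubilized, captured antigen binds antibodies, and a linear-range ELISA measures exactly that. A different pattern in fixed cells would not change which reagent works on your plates.

Subtract mock, normalize to wild type and set aside poorly expressed candidates, for which 40% of wild type is a workable cutoff. Then look for binding below 25% with the target antibody and, for your purpose, above 75% with the other three. Describe the winner by its lectin-capture ELISA profile on the reagent sheet, and go ahead with the single assay.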